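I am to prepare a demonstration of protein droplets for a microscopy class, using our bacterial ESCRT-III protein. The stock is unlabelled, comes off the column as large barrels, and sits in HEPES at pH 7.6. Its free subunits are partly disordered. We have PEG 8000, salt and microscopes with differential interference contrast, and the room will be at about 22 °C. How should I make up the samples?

Droplets without a dye might seem hard to see, but interference contrast takes care of that.

What gives me pause is that I want a behaviour of flexible chains from material that arrives already built into something. Assembly can fold and occupy the loose segments, which probably leaves them unable to make the many weak contacts that hold a droplet together. Crowding then just pushes finished particles into lumps. With these barrels, PEG and salt alone would probably show the class irregular aggregates.

So the barrels must come apart before they meet the crowder, and must stay apart. I'll premix 64 µM protein in 4 M urea, then add an equal volume of 2 M urea, 200 mM NaCl and 20% PEG, both in 20 mM HEPES. That leaves 3 M urea, a starting point that I'll check beforehand, to be sure it dissociates the barrels, spares the folded core and gives droplets. Students can image after fifteen minutes. If I can get one, I'll set beside it an assembly-defective mutant in PEG and salt without urea, so they can see that droplets form without any denaturant.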